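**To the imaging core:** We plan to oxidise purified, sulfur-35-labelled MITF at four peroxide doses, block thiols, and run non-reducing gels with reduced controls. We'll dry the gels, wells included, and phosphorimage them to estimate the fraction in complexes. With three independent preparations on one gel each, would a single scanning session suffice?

**Reply:** That depends on whether each band fairly represents its contents. When detection requires binding, a modified or coated target can go uncounted. Amyloid fibrils grown with an amphipol polymer, for example, barely light up their dye, possibly because its sites are covered. On Westerns, oxidised MITF monomer probably evades antibody, so its DTT-reversible disappearance overstates complexes, and you would need extra, diagonal gels that reduce after separation.

Your signal comes from radioactive decay, however. Nothing has to bind, and oxidation cannot silence the label.

Book one session for the three gels. Keep exposures within the linear range, subtract background, and divide the DTT-sensitive counts above the monomer, including the well, by each lane's total.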